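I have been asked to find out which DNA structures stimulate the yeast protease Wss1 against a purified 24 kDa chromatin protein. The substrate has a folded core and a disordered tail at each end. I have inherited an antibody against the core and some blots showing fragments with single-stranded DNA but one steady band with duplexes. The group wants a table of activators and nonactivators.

First I need two batches of substrate, each with one dye on a cysteine at a different extreme end, since I do not know which tail is preferred. A cut near the labeled tip will strip the signal from the parent band. On the existing blots, the same cut would leave the epitope attached and might barely shift the protein.

Cofactors can change how deeply a protease cuts. Short blunt duplexes mostly make SPRTN shave about 2 kDa from H1, for example. I have no evidence that Wss1 does likewise, so comparing the two labels will be my test.

I will remove unreacted dye, collect time courses with purified DNAs, and scan unstained Tris-Tricine gels with the front still on them. Even the smallest product earns an activator entry if it accumulates above reactions lacking DNA or enzyme. Inactive Wss1 will check for contamination.

Using the preferred end, I will fit the fraction of starting full-length fluorescence to F(t) = P + (1 − P)exp(−kt), with plateau P, and rank by k(1 − P). Fragment sizes get their own column.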